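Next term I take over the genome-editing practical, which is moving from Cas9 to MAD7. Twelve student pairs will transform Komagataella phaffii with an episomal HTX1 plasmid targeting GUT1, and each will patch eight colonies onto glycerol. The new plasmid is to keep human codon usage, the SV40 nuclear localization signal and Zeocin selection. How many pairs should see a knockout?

Eight colonies assumes that the old efficiency survives a change of enzyme. But supporting sequences are proven only alongside their original protein, and small samples leave no slack if they suit the newcomer badly.

SV40 is such a case: good with Cas9 here, usually nearly useless with MAD7. At 4% editing, only about three pairs would see a mutant, and the rest would doubt their technique.

I'll substitute the host's Set7 signal at the C terminus. Its benefit is unexplained and varies with the human-codon sequence, from around 20% to 90% editing, so I'll order an unaltered copy of a gene validated with that signal. Before term I'll score 50 colonies and sequence several. If that pairing reaches 60%, eight colonies each should give every pair a knockout.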